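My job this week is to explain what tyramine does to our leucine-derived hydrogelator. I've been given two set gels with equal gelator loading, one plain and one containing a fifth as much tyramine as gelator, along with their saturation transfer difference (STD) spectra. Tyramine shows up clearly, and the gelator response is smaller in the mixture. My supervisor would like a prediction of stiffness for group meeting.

I'm tempted to say displacement, hence softer, but fibres aren't a fixed set of pockets. Tyramine could be joining them while still exchanging. The smaller response fits any stiffness outcome.

So I need to locate both compounds. Fully relaxed proton integrals against a coaxial standard will give me each solid fraction, 1 − visible/total. Wet-gel carbon-13 cross-polarisation magic angle spinning will reveal rigid tyramine. If its peaks are broad and more gelator is solid, I'll suggest co-assembly and possible stiffening. If more gelator has dissolved, I'll predict softening. Either prediction stays provisional until I've run rheology.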